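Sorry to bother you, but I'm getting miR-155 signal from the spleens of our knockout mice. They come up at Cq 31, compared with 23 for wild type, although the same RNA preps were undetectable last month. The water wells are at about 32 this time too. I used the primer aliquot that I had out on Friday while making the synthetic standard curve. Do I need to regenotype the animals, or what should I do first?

There's no need to regenotype yet. This is almost certainly contamination, most likely synthetic standard in Friday's primer aliquot. Your water wells have nearly the same signal as the knockouts, and the same RNA was negative last month. The next possibilities are contaminated shared reagents or pipettes, and then standard getting into the RNA tubes themselves.

1. Set aside that aliquot and anything else that was open on Friday. Clean the bench, racks and pipette exteriors with fresh 10% bleach, followed by water, since ethanol won't destroy the template.
2. Repeat a small run from the reverse transcription onwards, because the existing cDNA may be contaminated. Use fresh primers, water and mixes, filter tips and, ideally, pipettes that have never handled the standard. Include two knockouts, one wild type, a water blank taken through reverse transcription and a water blank added only at the PCR.
3. On the same plate, add a few water wells with the suspect primers and otherwise fresh reagents, loading them last. If these are the only negatives that amplify, discard the aliquot and rerun your samples.
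4. If the fresh PCR blank is positive, suspect the primer stock or workspace, and try new primers at another bench. If the reverse transcription blank is positive but the PCR blank is clean, replace the reverse transcription reagents.
5. If both blanks are clean but the knockouts still amplify, extract new RNA from spare spleen with an extraction blank. Regenotype only if the signal persists in that fresh RNA.

Your wild-type signal is eight cycles above the knockouts, roughly 250-fold, so those values are barely affected, although you'll want a clean run to report the knockouts as undetectable.

For future curves, dilute the standard in a separate area with its own pipettes, and add it after the sample wells are capped. The concentrated stock contains so many copies that an invisible droplet can spoil a whole tube.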